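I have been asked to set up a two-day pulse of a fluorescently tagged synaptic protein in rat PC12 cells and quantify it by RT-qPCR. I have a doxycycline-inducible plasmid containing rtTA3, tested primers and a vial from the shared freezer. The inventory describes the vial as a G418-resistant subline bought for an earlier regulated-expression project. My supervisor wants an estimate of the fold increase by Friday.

I cannot estimate this from the plasmid until I know what came with that G418 resistance. If the subline is a Tet-Off host, its tTA will drive my promoter before I add anything. Doxycycline would then hand the operators to rtTA3, probably giving little change where I would otherwise expect 10- to 100-fold. Tetracycline-free serum would only keep tTA active.

I will find the purchase record and list the introduced regulators. Then I will give cells from that vial a Tet-responsive reporter with no rtTA. A strong signal that falls with doxycycline would point to tTA. I will also watch their growth under the drug.

Since I am reasoning from mechanism, I still need a pilot of my plasmid at 0, 24 and 48 hours, treated and untreated. Induction is 2^(untreated ΔCt − treated ΔCt), where ΔCt is transgene Ct minus reference Ct. Bright untreated cells with plentiful transcript and a ratio near one would rule out a pulse. In that case I will order unmodified PC12 cells.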